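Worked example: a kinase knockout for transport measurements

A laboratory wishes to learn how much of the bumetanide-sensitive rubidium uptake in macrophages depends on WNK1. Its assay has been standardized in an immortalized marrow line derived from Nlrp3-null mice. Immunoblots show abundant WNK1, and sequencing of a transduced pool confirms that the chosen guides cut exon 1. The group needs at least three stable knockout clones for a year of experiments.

Sort single cells from the existing pool and expand them in the ordinary way. The parent's genotype makes this the right course. Trouble arises when Wnk1 is disrupted in immortalized macrophages with working NLRP3, ASC and caspase-1, where chloride and potassium loss is thought to provoke inflammatory death before nulls can be recovered. These cells have no NLRP3. Disabling a second component or deriving a conditional line would add months for no expected gain.

Size the screen from the null frequency, p. Among n clones, the expected number of nulls is np, and the probability of at least one is 1 − (1 − p)^n. Taking p as roughly 0.2, forty clones should supply about eight. That frequency is only loosely established and varies with editing efficiency, so recalculate once genotypes arrive.

Accept clones in which every allele is disrupted and the protein is undetectable. Measure their uptake alongside control clones of the same Nlrp3-null origin, so that any difference can be assigned to WNK1.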